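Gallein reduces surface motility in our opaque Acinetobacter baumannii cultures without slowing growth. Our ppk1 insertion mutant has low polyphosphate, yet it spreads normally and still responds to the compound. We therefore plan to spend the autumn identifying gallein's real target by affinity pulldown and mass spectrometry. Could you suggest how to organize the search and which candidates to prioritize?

Prioritize the other PPK1 before paying for proteomics. Your mutant may lack PPK1B, which supplies bulk polyphosphate, while retaining PPK1A, which supports motility. Gallein inhibits both.

Identify the copies by protein similarity, including PPK2. Test each mutant with vehicle and gallein, even if its polyphosphate is normal. The relevant mutant should resemble the treated parent and decline no further, while remaining above the assay's floor. Confirm by complementation. Findings vary among labs, so check this in your strain, and widen the search if the family cannot explain the response.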